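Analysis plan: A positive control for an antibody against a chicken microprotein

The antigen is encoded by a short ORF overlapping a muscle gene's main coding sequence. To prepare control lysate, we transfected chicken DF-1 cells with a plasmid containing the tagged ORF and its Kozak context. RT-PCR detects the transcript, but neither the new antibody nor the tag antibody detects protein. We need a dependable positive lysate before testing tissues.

We will compare the present plasmid with two containing the entire native leader, one unchanged and one with upstream AUGs mutated. Kozak context alone can leave a start codon skipped, while native upstream sequence can boost expression despite its AUGs. We will measure tagged protein and mRNA after DNA transfection into DF-1 cells and select the strongest producer. RNA delivery could understate the benefit and extracts could reverse the ranking, so neither will guide selection. The supporting evidence is limited and human, so this comparison will test whether it applies here.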